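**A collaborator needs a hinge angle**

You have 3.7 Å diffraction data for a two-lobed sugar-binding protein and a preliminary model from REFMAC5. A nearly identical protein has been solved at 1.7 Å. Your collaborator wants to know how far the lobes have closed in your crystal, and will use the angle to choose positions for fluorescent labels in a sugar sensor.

An angle measured too soon may come from an under-refined model, or one still held in the reference conformation. Re-refine first with MAKE HYDROGEN NO and automatic weighting. Riding hydrogens introduce no parameters, but with such coarse data they normally add around half a percentage point to R free in REFMAC5. Paired jobs can confirm this for your version. Use ProSMART homologue restraints for 40 cycles, then drop them for 20 jelly-body cycles at sigma 0.01, letting the lobes follow the data. Check the hinge's difference density before measuring.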